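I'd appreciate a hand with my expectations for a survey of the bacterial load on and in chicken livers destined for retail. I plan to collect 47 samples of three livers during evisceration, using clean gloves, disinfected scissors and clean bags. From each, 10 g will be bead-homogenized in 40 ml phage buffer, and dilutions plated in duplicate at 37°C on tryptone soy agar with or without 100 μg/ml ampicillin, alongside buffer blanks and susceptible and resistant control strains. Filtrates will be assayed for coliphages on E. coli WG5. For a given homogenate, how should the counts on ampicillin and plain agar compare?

Selective plate counting works most simply with dilute bacterial suspensions, where cells grow independently and the sample does not alter the antibiotic. Liver homogenate adds protein, debris and possibly bacterial β-lactamase, so it might protect susceptible cells. However, roughly 0.1 ml of an already diluted sample is spread over about 20 ml of agar containing 2 mg of ampicillin, and ampicillin binds protein only weakly. The tissue is unlikely to weaken selection appreciably. Resistant colonies can destroy the drug locally and permit satellites, but reading uncrowded plates promptly and excluding those tiny colonies keeps the error small.

Some organisms will probably reach the liver surface from the body cavity or gut during evisceration, despite clean tools. That could be a large share of the count and would matter for a claim about colonisation of internal tissue. This survey concerns bacteria on and in livers destined for retail, so those organisms belong in the measurement. Both media also receive the same homogenate, so their origin does not distort the comparison.

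For a given homogenate, the ampicillin count should be lower than the plain count, or at most equal within counting error. Plain agar recovers the organisms able to grow aerobically at 37°C, while ampicillin agar recovers the subset that also grows at 100 μg/ml. That subset could be substantial, because poultry flora often includes resistant E. coli and intrinsically resistant organisms such as Klebsiella and Aeromonas, but its size cannot be fixed in advance. The ratio should be reported as the fraction of culturable bacteria growing at that concentration, covering both intrinsic and acquired resistance. A consistently higher count on ampicillin would call for a check of dilutions and plating.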